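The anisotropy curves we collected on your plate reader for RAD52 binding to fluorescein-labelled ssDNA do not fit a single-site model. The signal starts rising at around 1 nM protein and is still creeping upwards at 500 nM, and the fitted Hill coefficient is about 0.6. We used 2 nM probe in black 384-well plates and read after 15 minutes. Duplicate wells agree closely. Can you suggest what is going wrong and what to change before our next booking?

Most likely you are seeing more than one binding event. RAD52 rings bind ssDNA tightly, then further rings join or complexes cluster, so anisotropy keeps rising. A Hill coefficient of 0.6 therefore need not mean negative cooperativity. Run a native gel shift across the same range, looking for a discrete complex followed by slower species or material in the wells. A shorter probe, around 25 to 30 nucleotides, and 100 to 150 mM salt should reduce the second phase.

Next I would suspect protein sticking to plastic or incomplete equilibration, both of which can give good duplicates. Use non-binding plates and low-bind tubes, include 0.01% Tween-20, and spin the protein before diluting it. Read the same plate at 15, 30 and 60 minutes, and use the time at which the curve stops moving.

Also check total intensity in your existing data (parallel plus twice the G-corrected perpendicular). If it changes by more than about 20%, correct for that or move the label. Protein-only wells will reveal scatter.

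For your next booking, run 16 twofold dilutions from 1 µM at both 0.5 and 2 nM probe, signal permitting. If the midpoint shifts, use a quadratic fit, although depletion alone would steepen the curve. If two phases persist, fit both or report an apparent half-saturation value.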